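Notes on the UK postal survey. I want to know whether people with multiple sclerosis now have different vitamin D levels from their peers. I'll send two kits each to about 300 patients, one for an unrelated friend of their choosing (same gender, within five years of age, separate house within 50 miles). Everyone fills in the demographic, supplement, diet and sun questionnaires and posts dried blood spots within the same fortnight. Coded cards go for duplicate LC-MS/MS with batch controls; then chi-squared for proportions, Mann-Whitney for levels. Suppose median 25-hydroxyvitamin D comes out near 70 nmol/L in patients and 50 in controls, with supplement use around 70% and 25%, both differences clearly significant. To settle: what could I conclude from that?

The obvious reading is that these patients now have higher vitamin D than their peers, by about 20 nmol/L, plausibly through supplements. Could letting them choose their controls create that gap? They would have to pick friends with unusually low levels. Friends tend to share habits, including supplement advice, which would more likely narrow it, and 50 nmol/L is ordinary for UK adults. Season, region and assay are shared too. The reading holds: participating patients have higher current levels and supplement far more often. Supplementation is the likely explanation, and the finding describes life after diagnosis, without bearing on levels before MS began.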